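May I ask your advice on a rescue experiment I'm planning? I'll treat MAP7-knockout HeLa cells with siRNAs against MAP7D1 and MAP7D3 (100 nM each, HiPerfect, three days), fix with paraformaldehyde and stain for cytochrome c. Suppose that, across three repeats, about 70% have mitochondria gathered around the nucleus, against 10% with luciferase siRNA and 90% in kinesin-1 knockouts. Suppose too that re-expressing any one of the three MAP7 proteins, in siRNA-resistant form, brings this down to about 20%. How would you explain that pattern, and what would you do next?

Depletion raises clustering by 60 percentage points, three quarters of the 80-point kinesin-1 knockout effect, and each rescue reverses about five sixths of that rise. Three days allows roughly three divisions, diluting existing protein about eightfold before degradation is counted. Residual protein or untransfected cells could readily explain 70% versus 90%. Mitochondria moving at roughly 0.5 μm per second can cross the cell in minutes, so even intermittent transport has time to redistribute them.

Damaged tracks could also shift mitochondria. However, tubulin is present at roughly 20 μM, probably far above these MAPs, and other stabilisers remain. Clustering also suggests that dynein still has tracks to use, so extensive network loss is unlikely. Off-target effects at 200 nM total siRNA are possible, but would hardly be reversed by all three resistant constructs.

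The likeliest explanation is that MAP7, MAP7D1 and MAP7D3 redundantly support kinesin-1-driven outward transport, with any one sufficient at the level expressed. Next, stain tubulin to confirm an intact network, and compare near-endogenous rescue by wild-type proteins with versions that bind microtubules but lack the kinesin-binding domain. Those versions should fail to rescue.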